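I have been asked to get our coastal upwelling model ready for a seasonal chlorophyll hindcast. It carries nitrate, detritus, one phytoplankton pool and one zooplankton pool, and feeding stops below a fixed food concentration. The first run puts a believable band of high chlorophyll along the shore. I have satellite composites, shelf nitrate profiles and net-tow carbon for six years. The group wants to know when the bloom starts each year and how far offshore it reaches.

Does that fixed feeding cutoff need replacing before I calibrate? It causes trouble when a model has several sizes of phytoplankton and grazers, and all the grazers stop eating at the same food level. The smallest cells, already best at taking up nutrients, seem to get too much protection. They can then displace coastal diatoms while chlorophyll looks fine. In that kind of model I would make the threshold rise with grazer volume.

This model has one phytoplankton pool and one grazer pool. There are no competing sizes for the cutoff to favor, and there are no grazer volumes to scale it by. I will keep the single threshold and do an ordinary calibration.

1. I will check temperature, mixed-layer depth and upwelling timing first, so that I do not tune the biology to cover a circulation error.
2. I will spin up until the seasonal cycle is stable and confirm that the nitrogen budget closes.
3. I will sample the output on the dates and pixels with valid satellite coverage, and compare chlorophyll on a log scale.
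4. Using four of the years, I will adjust growth, maximum grazing, the threshold and mortality within accepted ranges. Nitrate and zooplankton carbon go into the fit too. The threshold stays above zero, since removing it can change total biomass greatly.
5. I will fix one definition of bloom onset and one chlorophyll contour for the offshore edge, and apply both identically to model and satellite fields.
6. I will test against the two withheld years and report the errors in days and kilometers.

The write-up will describe bulk chlorophyll timing and extent, which is what the group requested and what this model can supply.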